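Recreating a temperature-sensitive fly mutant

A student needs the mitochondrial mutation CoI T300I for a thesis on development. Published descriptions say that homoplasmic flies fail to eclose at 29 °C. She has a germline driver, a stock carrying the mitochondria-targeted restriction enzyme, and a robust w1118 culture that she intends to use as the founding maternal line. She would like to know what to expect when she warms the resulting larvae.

She should expect normal eclosion unless her culture happens to carry CoIII leucine 109. This otherwise harmless mitochondrial variant is required for T300I lethality. Most stocks, including the w1118 tested, carry proline, which rescues the mutant, so even a correctly made mutation can show nothing. Before crossing, she should sequence the mitochondrial coding regions of her stocks, including the driver, and choose the closest match to the original mutant with homoplasmic leucine. She should breed through its females, introduce transgenes through males, and confirm both sites before predicting failed eclosion.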